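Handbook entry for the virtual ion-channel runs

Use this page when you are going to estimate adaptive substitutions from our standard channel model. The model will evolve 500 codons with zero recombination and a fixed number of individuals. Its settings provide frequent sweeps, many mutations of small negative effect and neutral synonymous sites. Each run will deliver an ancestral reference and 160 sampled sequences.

1. Identify new alleles against the reference, because their frequencies determine what you count.
2. Record fixed amino-acid (kA) and synonymous (kS) changes to measure divergence.
3. Count amino-acid (PA) and synonymous (PS) variants present in 24–159 sequences, meaning at least 15% but unfixed. Stopping at 75% exaggerates adaptation in this model, since harmful mutations that hitchhike to fixation get counted as beneficial. The broader range trims this error, though not necessarily to zero.
4. Remove the nonadaptive share with the McDonald–Kreitman formula, kA − kS × PA/(PS + 1), and enter that as the run's estimate.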